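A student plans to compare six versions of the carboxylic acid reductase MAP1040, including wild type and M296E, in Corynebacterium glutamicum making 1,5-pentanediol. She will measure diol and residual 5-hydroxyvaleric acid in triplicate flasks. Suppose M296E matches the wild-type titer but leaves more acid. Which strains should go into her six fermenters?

**Does M296E's leftover acid disqualify it?**

No. Despite ordinary flask titers and about a tenth of wild-type catalytic efficiency, it clears the acid in batch fermentation and makes roughly 50% more diol.

**How does a slower enzyme produce more?**

It probably limits the buildup of toxic aldehyde.

**What should she run?**

She should ferment duplicate batches of wild type, wild type on a weaker promoter, and M296E. If both low-activity strains win, she should next try candidates spanning fast to slow, including a slow one that holds its flask titer.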